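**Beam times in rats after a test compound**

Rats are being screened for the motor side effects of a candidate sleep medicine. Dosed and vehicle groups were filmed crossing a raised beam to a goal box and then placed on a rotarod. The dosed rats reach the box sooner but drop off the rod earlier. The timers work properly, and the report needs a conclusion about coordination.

**Possible cause.** Both results may reflect impairment, since an animal can hurry while losing its footing. Mice provide a precedent. BACHD mice at 2 to 12 months and young N171-82Q mice can complete pole or beam tasks sooner than controls despite failing early on the rotarod.

**What to do.**

1. Rescore the videos for slips and falls, with the groups concealed. Do this first, because time alone cannot distinguish skill from scrambling.
2. Separate the wait before starting from the time spent crossing.
3. Compare times and errors with two-sided tests.
4. If only the quickest runs were kept, restore the others. Also examine controlled crossings alone, listing exclusions by group.
5. Check body weight and grip strength relative to weight.

**How to conclude.** Earlier arrival with more slips supports a motor side effect. Earlier arrival without extra slips does not cancel the rotarod deficit.

**Limits.** Even the mouse findings differ among laboratories, and they may not transfer to dosed rats. Establish the direction for your strain, age and task with a small fresh group.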